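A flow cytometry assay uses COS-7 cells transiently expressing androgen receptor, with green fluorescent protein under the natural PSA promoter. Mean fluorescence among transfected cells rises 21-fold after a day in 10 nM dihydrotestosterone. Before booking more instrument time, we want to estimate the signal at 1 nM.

Hormone binds receptor, then receptor activates the promoter. Binding alone, assuming a 0.5 nM dissociation constant, predicts 15-fold. Fluorescence reflects both steps, however, so it needs its own midpoint and slope at concentration c:

fold = 1 + (maximum − 1) × c^n / (EC50^n + c^n).

Illustratively, EC50 = 5 nM and n = 3 fit the same 10 nM point but predict 1.2-fold. PSA can be that quiet where tandem-element reporters respond well. Evidence across laboratories is mixed, so measure both promoters from 0.1 to 100 nM, including vehicle, 2, 3 and 5 nM, and fit n freely.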